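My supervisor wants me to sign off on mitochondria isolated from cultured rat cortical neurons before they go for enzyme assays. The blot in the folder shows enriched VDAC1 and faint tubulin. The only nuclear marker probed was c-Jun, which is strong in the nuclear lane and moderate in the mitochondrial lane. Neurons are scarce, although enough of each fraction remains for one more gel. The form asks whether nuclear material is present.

I can't answer from this blot. Some human cells carry c-Jun and Jun-D in their mitochondria, and I can't assume rat neurons are different. Purity is therefore unresolved, and respinning might waste scarce sample. I'll spend the remaining gel on histone H3, a structural chromatin protein, with 15 µg of every fraction. Once I see an intense nuclear band, I'll take a long exposure. Distinct H3 among the mitochondria means nuclear carryover. If it is missing or barely perceptible, I'll sign off despite the c-Jun.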